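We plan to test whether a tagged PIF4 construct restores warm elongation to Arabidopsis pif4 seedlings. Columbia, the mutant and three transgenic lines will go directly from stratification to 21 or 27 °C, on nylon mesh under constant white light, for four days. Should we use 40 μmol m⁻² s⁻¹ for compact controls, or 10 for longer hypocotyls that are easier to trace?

Either choice adjusts the baseline through an input that also regulates the process under test. A setting that restrains the controls may restrain the treated group even more, shrinking the contrast on which the experiment depends.

For seedlings this young, that is what moderate white light does, through the photoreceptor CRY1. At 40, expect to lose about half of the percent response available at 10. With Columbia responding less, partial rescue could more easily pass for full rescue.

Use about 10, and treat that number as belonging to your schedule and day length. It is a working value and no proven optimum. At 100, your protocol gives hardly any response, although bright light works well after four cool days and can work in short days.

Check Columbia and cry1 at a few intensities under your lamps. The mutant should respond proportionally less than Columbia in dim light and more in brighter light, though nobody knows why the order flips. If Columbia is weak and cry1 strong, dim further. Then compare your lines by both length and percent increase, using at least 30 seedlings per group and three biological replicates.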